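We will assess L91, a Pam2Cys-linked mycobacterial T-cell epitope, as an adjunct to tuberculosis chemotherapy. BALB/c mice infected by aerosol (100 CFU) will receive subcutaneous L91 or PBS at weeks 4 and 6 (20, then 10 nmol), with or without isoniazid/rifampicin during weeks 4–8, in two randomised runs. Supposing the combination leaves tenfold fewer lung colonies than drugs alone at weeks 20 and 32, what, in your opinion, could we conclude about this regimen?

The relevant comparison is L91 plus drugs against drugs alone, and the design supplies it, with untreated and L91-only groups for context.

One concern is that Pam2Cys stimulates TLR2, so a lipidated irrelevant peptide might also lower bacterial counts. The last injection precedes sampling by 14 and 26 weeks, long after acute stimulation should have faded, although extra killing during treatment could leave a lasting difference. Yet even if the lipid explained the entire effect, the regimen would still have worked, because the lipid is part of L91. This matters only for a claim of epitope-specific protection, which would require a Pam2Cys-linked irrelevant peptide control.

Another concern is that residual antibiotic could suppress colonies on the plates. It would have to persist for 12 to 24 weeks after dosing, and preferentially in the L91 group, which is implausible for isoniazid or rifampicin. Four weeks of these drugs is also unlikely to sterilise the lungs, so the drug-only group should retain enough bacteria for a tenfold difference to be measurable.

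The supposed result would therefore support the conclusion that adding L91 to this short isoniazid/rifampicin course improves control of lung infection in BALB/c mice, with a benefit of about one log that persists for 24 weeks after chemotherapy ends. That is good evidence of adjunctive efficacy in this model. It would leave open whether the benefit reflects greater initial killing or restrained regrowth, and it would not establish sterilising cure or justify shortening standard treatment.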